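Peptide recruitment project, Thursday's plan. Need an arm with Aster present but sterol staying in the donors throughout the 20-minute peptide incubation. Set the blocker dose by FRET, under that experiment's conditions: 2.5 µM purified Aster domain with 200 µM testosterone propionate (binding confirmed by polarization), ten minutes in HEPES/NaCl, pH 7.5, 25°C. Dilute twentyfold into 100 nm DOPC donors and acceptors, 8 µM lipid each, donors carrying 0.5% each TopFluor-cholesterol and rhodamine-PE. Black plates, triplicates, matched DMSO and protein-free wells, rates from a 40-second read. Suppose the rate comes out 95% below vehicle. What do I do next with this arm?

Ninety-five percent sounds ample, but I should work out what it buys me. After dilution I have 125 nM Aster and 10 µM testosterone propionate. The blocker could re-equilibrate after that twentyfold drop, or partition into the liposomes, so an early read may flatter it. Optical interference bothers me less, because this steroid doesn't absorb where TopFluor is excited. Solvent effects and spontaneous exchange are covered by the DMSO and protein-free wells.

How much sterol actually has to move? At 0.5% of 8 µM, the donors hold just 40 nM, and with equal acceptors, equilibrium arrives after a net transfer of about 20 nM. That is one delivery for every six Aster molecules. Even if each uninhibited protein moved only one sterol a minute, the initial rate would cover that amount in roughly ten seconds. I don't know the true turnover yet, but choosing a 40-second read already assumes a reaction about that fast.

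The peptide incubation lasts 1,200 seconds, and 5% activity for that long equals a full minute of uninhibited transfer. If the vehicle half-time is ten seconds, the blocked half-time is 200 seconds, and I get six of those, so the sterol essentially equilibrates. Even a one-minute vehicle half-time leaves me halfway there. To stay within a tenth of equilibration in the faster case, I would need about 99.9% inhibition. Simply adding more blocker is unlikely to deliver that, since 200 µM of such a greasy steroid already strains its solubility in the preincubation.

I think this arm probably fails to keep sterol in the donors, so I won't take it into the peptide experiment on the strength of that rate. I'll first follow the same blocked mixture for the full twenty minutes, reading its endpoint between the protein-free trace and the vehicle plateau. It goes forward only if it has covered less than about a tenth of that distance. Otherwise I'll replace it with a transfer-defective Aster variant held to the same limit.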